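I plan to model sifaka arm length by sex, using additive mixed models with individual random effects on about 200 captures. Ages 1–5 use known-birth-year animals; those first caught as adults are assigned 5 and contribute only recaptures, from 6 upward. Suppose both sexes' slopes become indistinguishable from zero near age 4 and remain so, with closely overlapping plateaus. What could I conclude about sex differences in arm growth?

Your curve joins two kinds of animal: youngsters of known age and adults whose assigned ages are really minimums. An animal entered as 6 might be 12, and that error needn't cancel between sexes, because immigrant males may be more likely to be first caught as adults. But age error only matters where arm length changes with age. Your known-age animals level off near 4, before any estimated ages enter, so moving an adult from 6 to 12 just slides it along a flat line. To distort the result, there would have to be appreciable later growth, or many immature animals mistaken for adults. The flat adult recaptures argue against both, and using only recaptures gives any misjudged youngster another year to finish growing.

The adults could also differ from the youngsters in birth cohort, origin or survival. If longer-armed animals of one sex survived better, that could shift its plateau. However, you would expect a step or renewed slope around ages 5 to 6, and hiding a real sex difference would require a bias of about the same size in the opposite direction. With both curves staying flat and overlapping, that is unlikely.

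You can therefore conclude that males and females reach adult arm length at about the same age, around 4, and at about the same size, with no evidence that either sex grows for longer or ends up longer-armed. Report the male-minus-female difference with its interval to show how much dimorphism you can exclude, and treat 4 as approximate, since a slope becomes indistinguishable from zero slightly before growth fully stops. To say that juvenile growth rates also match, check the difference between the curves over ages 1 to 4, because shared endpoints alone don't establish that. The assigned adult ages don't undermine your conclusion.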